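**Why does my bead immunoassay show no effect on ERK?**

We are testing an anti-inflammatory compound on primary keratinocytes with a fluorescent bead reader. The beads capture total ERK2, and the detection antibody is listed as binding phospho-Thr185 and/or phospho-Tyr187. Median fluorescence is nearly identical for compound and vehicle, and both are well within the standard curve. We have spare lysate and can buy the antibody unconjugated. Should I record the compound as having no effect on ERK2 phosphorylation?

**Best answer**

Your reader adds together light from ERK2 with one phosphate and ERK2 with two. If the compound shifts molecules from the double state to a single state, fluorescence can hold steady while fully active kinase declines. A Western with that antibody would share the problem.

Use the detection antibody to collect peptides for mass spectrometry instead. Pick a protease that preserves its epitope with both sites on one fragment, and digest 100–200 µg per sample. Spike all digests equally with heavy versions of each phosphoform and of an unmodified ERK2 peptide. Desalt, then incubate overnight at 4°C with the antibody covalently bound to magnetic beads. The unmodified peptide needs its own capture beads. Wash, elute with CHCA matrix and identify the MALDI peaks, looking for forms 79.97 Da apart.

Now work out light/heavy for each form, divide compound by vehicle, and correct by the same quantity for total ERK2. Keep the single and double results separate, and record no detectable effect only if both stay within replicate variation. You would need MS/MS to tell which residue carries a lone phosphate.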